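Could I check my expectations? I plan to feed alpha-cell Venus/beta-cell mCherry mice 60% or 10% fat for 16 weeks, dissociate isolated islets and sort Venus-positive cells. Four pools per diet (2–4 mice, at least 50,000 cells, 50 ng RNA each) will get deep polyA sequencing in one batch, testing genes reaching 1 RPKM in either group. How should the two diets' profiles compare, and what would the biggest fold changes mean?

I'd expect the two profiles to be broadly similar, with mostly modest changes in true alpha-cell genes. The biggest fold changes could well come from uneven exocrine carry-over, so I wouldn't read the top of the list as a diet response without checking it.

Alpha cells generally adapt less dramatically to fat feeding than beta cells do, and Gcg, Arx and Ttr should stay high in both groups. What else gets into the tube, though? Isolated islets retain some acinar tissue, and a Venus gate can admit occasional doublets or attached debris. Would so little matter? An acinar cell holds much more RNA than an alpha cell, and a handful of digestive enzyme transcripts dominate it, at roughly tens of thousands of RPKM each. If just 0.1% of your RNA is acinar, those genes will read in the tens of RPKM, well above your cutoff. Since alpha cells contribute almost none, a shift from 0.01% to 0.1% gives a tenfold change while leaving nearly everything else untouched.

Sequencing in one batch won't cancel this, because it arises during isolation. With four pools per diet, one or two dirtier preparations can drive the mean, and a fatty pancreas may digest differently enough to make the difference consistent and statistically significant. Requiring 1 RPKM in either group lets exactly these genes through.

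So I'd plot Prss2, Cela1, Ctrb1, Cpa1, Pnlip and the amylases pool by pool. If they rise and fall together, treat that as contamination, and flag other hits that track them. Check Ins1, Ins2 and Sst the same way for endocrine strays. Hand-pick the islets, gate tightly on live singlets, and process both diets on each sorting day. Changes that are consistent across pools and independent of those markers are your credible diet effects, and in situ hybridisation with glucagon staining can confirm the important ones.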